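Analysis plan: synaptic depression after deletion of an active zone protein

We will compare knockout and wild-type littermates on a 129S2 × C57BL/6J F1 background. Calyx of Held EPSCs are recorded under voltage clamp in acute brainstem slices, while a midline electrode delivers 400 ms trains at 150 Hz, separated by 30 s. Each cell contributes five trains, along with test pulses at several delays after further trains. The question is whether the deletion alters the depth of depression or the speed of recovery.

Background can compromise this measurement in living mice. There, activity originating in the cochlea drives the calyx even in silence, and the fast spontaneous firing of these hybrids probably depresses it before any sound is played. Such experiments call for young C57BL/6J animals and a separate analysis of quiet cells.

Our recordings are made in slices, where the afferents are cut off from the cochlea and are essentially silent between trains. The first EPSC after each 30 s pause therefore represents a rested synapse. We will keep the hybrids and analyze all cells that meet recording quality criteria, without grouping by spontaneous rate.

For each cell, we will average the five trains and divide the mean EPSC amplitude in the final 50 ms by the first amplitude. Genotypes will be compared in a mixed model with mouse as a random effect. Recovery will be estimated by exponential fits to normalized test responses against delay. We will report both genotype differences with 95% confidence intervals.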